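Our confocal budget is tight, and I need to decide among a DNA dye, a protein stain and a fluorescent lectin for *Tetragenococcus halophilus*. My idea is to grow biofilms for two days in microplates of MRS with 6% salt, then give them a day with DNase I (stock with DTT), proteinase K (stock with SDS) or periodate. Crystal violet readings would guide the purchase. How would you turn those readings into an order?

Most people would buy a stain only where the corresponding treatment fades the wells. Here that would leave you with just the DNA dye, on inadequate grounds. Your DNase I stock lightens these biofilms, but periodate and your protease stock darken them. Darkening neither excludes sugars and proteins nor demonstrates a larger biofilm.

If you run the plate, choose DNase I for a reduction, giving 10 µl of 1 mg/ml stock in 0.1 M Tris with 1 mM DTT for 24 hours. Set each reagent beside wells receiving its exact buffer, SDS or DTT included, so you can tell the enzyme's contribution from the additive's.

Why would a degrading treatment add colour? Possibly, cutting sugars or proteins loosens a layer that stays attached and soaks up more dye. It could instead be an artefact, with SDS binding crystal violet and periodate fixing cells against the wash. Neither explanation is established, and your purchase doesn't depend on which holds, since neither implies a missing polymer. Order small packs of all three stains.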